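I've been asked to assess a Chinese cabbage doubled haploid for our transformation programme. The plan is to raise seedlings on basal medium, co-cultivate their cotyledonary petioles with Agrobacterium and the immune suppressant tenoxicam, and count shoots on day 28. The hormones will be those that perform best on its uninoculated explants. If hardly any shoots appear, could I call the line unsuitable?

I would be assuming that it had received its best chance. But protection that starts with an assault may come too late, and an optimum found without that assault may move once it occurs. My petioles would face infection unprepared, then recover on hormones chosen for different tissue. I could end up blaming the genotype for the procedure.

In this crop, tenoxicam adds roughly 40% to shoot numbers when given during germination, and nothing during co-cultivation or shoot induction. Defences probably need lowering first, although the evidence is slim. I'll sow on 50 µM, withdraw it at excision, and keep a solvent control.

Infection itself costs shoots and increases the need for NAA. Before judging the line, I'll test the planned concentration and several higher ones on inoculated petioles, with cytokinin held steady.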